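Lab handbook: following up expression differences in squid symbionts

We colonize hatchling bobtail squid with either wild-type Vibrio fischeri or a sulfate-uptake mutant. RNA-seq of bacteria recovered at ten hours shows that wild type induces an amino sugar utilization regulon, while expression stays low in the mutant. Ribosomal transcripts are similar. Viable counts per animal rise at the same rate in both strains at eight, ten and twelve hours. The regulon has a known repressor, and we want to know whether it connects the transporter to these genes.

A nutrient-starved mutant can become quiescent in its host and miss whatever wild type switches on. When that is possible, we first induce an unrelated reporter inside the animal, early and at the sequencing time, because normal ribosomal transcripts do not establish activity. Here the mutant multiplies as fast as wild type right through the sampling time, so it is making RNA and protein. Go straight to the regulatory work.

1. Confirm the difference by RT-qPCR of several regulon members in independently colonized animals at ten hours. Use validated reference genes, so that a shifting reference does not create the effect.

2. Restore the transporter genes to the mutant and repeat the measurement. Recovery ties the difference to the transporter and argues against a secondary mutation.

3. Separately, supply a sulfur source that enters by another route. Recovery implicates nutrient shortage, although it does not identify the regulator. A failure is hard to interpret unless you know that the supplement reaches the bacteria.

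4. Delete the repressor in both backgrounds and measure a target transcript in culture under normally repressing conditions. Both deletion strains should express it strongly, which confirms that the target reports on this repressor.

5. Measure that transcript in all four strains in squid at ten hours. If the deletion closes the gap between the backgrounds, the repressor is a good candidate for the link. If the double mutant is derepressed in culture but stays low in the animal, the repressor is not responsible, and you should examine other regulators or differences in the bacteria's local surroundings.

6. Report the viable counts beside the expression data, because they let readers see that the comparison was between growing populations. Describe the finding as reduced expression of the regulon, and add a mechanism only as far as the genetics supports one.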